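A hurried reader might decide that amyloid clusters arise on fibrils because an inhibitor of that route abolishes their ability to make membranes leak. Yet the inhibitor also neutralises finished clusters, including those assembled from free protein alone.

The error can run the other way. Ranolazine suppresses a sodium current that prolongs mouse cardiac action potentials, but lengthens them further, probably through other currents, so the sodium current's role looks reversed. Each readout merges two actions under one name.

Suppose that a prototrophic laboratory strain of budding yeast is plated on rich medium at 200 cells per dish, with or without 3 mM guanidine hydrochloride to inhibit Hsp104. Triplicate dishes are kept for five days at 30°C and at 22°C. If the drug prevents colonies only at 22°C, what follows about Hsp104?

Here too, one inhibitor supplies all the evidence, so its side effects will pass for its target's function. Missing colonies correspond to missing leakage, and the error would follow the amyloid case, overstating the need for Hsp104.

No such need follows. Guanidine itself becomes much more toxic in the cold, by an unproven mechanism, and dilute cells are especially vulnerable. Tolerance at 30°C does not validate the dose at 22°C. Titrate from 0 to 3 mM at 22°C and 200 cells per dish, and verify that any tolerated dose still cures a prion reporter. Claim dependence only if an HSP104 deletion also grows poorly at 22°C without guanidine.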